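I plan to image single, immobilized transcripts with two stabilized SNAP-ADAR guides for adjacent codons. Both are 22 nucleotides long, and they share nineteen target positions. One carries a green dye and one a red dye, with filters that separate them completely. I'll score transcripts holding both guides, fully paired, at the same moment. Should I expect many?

Best answer: Bleed-through is what people usually raise, but your filters exclude it.

This resembles a case where rivals for one site get along surprisingly well. Overlapping guides co-transfected into cells can both edit efficiently, probably because they take turns and each edit outlasts its maker. That benefit requires a readout that adds up past visits.

Yours counts present occupants. The guides may well exchange on your transcripts, but a base can't form its normal pair with both at once, however quickly they swap.

So the ordinary reasoning about overlap is right, and you should expect essentially none. Image the mixture as planned, and score red, green and dual occupancy frame by frame. Occupied transcripts should show one fully paired guide at a time.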